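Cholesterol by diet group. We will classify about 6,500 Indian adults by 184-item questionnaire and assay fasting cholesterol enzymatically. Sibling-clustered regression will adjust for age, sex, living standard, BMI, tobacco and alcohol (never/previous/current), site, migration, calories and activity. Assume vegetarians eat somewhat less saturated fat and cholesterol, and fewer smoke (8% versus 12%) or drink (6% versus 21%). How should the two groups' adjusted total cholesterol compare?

Never/previous/current coding ignores how much people smoke or drink, so some confounding could survive adjustment. Its size depends on how far the groups differ and how strongly each habit moves total cholesterol. If drinking raises it by roughly 0.1–0.2 mmol/L, a 15-percentage-point gap in prevalence produces a group difference of only 0.015–0.03 mmol/L. The four-point gap in smoking adds less than about 0.01. Those are the biases before any adjustment. The three categories capture the main contrast, between users and non-users, so the remainder should be around 0.01 mmol/L or less.

By comparison, eating one to three percent less of one's energy as saturated fat, along with less cholesterol, should lower total cholesterol by roughly 0.1–0.2 mmol/L, mostly through LDL. The coarse coding is too small an influence to create or erase that.

Vegetarians should therefore have modestly lower adjusted total cholesterol, on the order of 0.1 mmol/L (about 4 mg/dL). With 6,500 participants, that difference will probably be detectable, although individual values will overlap widely.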